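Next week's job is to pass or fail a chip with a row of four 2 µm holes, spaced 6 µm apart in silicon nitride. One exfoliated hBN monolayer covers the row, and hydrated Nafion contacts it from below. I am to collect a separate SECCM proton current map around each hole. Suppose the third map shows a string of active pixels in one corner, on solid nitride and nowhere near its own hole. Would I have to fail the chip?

That string would not be enough to fail it. With monolayer hBN on this stack, certain wrinkles carry proton current well beyond the opening they connect to. A streak in the corner of map three could belong to hole two or four, and judging that frame alone could cost us a good chip.

What I need most is one AFM image of the whole row in its Nafion-coated state. I'll align all four maps to it by the hole outlines, highlight supported pixels above the noise, and follow any ridge under them to its ends.

The same tracing has to come before my baseline. Including the streak would raise the blank and make hole three look less conductive, so I'll use only level patches on the nitride, distant from every ridge and rim.

If no wrinkle joins the streak to a hole, I'll hold the chip and investigate leakage or damage. If one does, I'll log the streak separately, leave its mechanism unassigned, and pass the chip provided the routine controls are satisfactory.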